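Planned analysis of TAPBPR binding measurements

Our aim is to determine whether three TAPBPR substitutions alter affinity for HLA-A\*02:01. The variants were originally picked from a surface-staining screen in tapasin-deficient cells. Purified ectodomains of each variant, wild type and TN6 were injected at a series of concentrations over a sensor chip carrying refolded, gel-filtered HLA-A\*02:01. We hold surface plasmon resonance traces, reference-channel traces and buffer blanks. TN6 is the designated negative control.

Subtract the reference channel and buffer blanks, then use TN6 as the negative control as intended. TN6 misleads when it is overexpressed in cells with its native anchor and tail, where it rescues surface MHC-I, probably by chaperoning nascent molecules. This chip presents already folded MHC-I to purified proteins, so that route is absent.

Confirm that TN6 gives little response. For traces reaching equilibrium, fit R = Rmax × C/(KD + C), where R is the plateau response and C is TAPBPR concentration. Report each KD, with its uncertainty, relative to wild type.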